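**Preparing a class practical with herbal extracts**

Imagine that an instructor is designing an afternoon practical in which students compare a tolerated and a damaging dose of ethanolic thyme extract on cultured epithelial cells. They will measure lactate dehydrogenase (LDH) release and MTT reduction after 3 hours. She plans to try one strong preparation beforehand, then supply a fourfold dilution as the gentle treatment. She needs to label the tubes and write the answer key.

LDH release does not always rise with the amount of extract added. It can peak at intermediate doses and return to baseline at high ones, while MTT still looks healthy after a few hours. Thyme may or may not behave this way, but if it does, the tube labelled "gentle" could be the one that causes leakage.

The answer key should therefore come from a rehearsal using the class's cells and timing. Prepare about seven twofold dilutions in the stock solvent, reaching well below the proposed treatments, and deliver equal volumes into phenol red-free medium. With medium, vehicle and lysis controls on the plate, calculate percentage release as 100 × (treated − vehicle) / (lysis − vehicle).

Also add every dilution, and vehicle, to a constant amount of lysate. If thyme weakens the signal, build the practical around dye exclusion. A drop in cell-free absorbance at 370 nm after a slow 4-minute spin reveals precipitation.

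Find the first dose above 10% release, counting from the bottom and diluting further if none lies beneath it. Whatever MTT shows, label a clearly leaking dose "damaging", and reserve "tolerated" for a tested dose below the first failure.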